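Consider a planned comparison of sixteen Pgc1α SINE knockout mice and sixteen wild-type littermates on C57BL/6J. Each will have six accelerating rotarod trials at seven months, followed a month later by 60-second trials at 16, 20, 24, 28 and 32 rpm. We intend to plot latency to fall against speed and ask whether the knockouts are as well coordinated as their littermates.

Start with what produces a latency: a particular mouse, with a particular history, performs a particular task. Write the measured gap as

G(task, history) = mean control latency − mean knockout latency.

Giving both genotypes six trials makes the comparison fair at that history. It does not make G the same for other tasks.

In this line, G does depend on the task. Experienced knockouts have no detectable gap at any fixed speed, but they have a positive gap on an unfamiliar reversing rod. Learned skill may close the first gap, although that explanation is unproven. The argument needs only the disagreement: overlapping speed curves can come from impaired mice.

It follows that a claim of normal coordination needs G from another task. Since either novelty or difficulty might be what exposes the deficit, choose a task with both. Set the rod to 10 rpm, reverse it about every 15 seconds, and give each mouse two trials of at most 5 minutes. Repeat the familiar protocol that week to hold age constant.

Report the curves together with the six earlier trials, and require a pass on the reversing rod before calling these knockouts normally coordinated.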